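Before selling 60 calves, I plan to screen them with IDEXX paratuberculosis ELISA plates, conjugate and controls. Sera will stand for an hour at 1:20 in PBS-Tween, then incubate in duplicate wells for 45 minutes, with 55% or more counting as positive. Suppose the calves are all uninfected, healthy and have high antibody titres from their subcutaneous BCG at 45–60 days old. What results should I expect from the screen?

My first thought is whether antibodies to BCG will recognise these plates. They are coated with an extract of Mycobacterium avium subspecies paratuberculosis, which shares many proteins and cell wall components with BCG. The conjugate detects bound bovine antibody regardless of what raised it, so cross-reacting antibody will give a signal.

Normally I would expect the kit to deal with much of that. Its sample diluent contains Mycobacterium phlei extract, which absorbs antibodies to common mycobacterial antigens before the serum reaches the coated wells. But this plan uses the plates, conjugate and controls with PBS-Tween as the diluent. The hour at 1:20 therefore absorbs nothing. Tween reduces nonspecific sticking, but it won't stop an antibody binding a shared epitope.

Could the signal still stay below 55% of the positive control, after background correction? With weak or waning vaccine responses, it often might. These calves have high titres, though, the dilution is modest, and the cutoff was set for absorbed sera. I would expect cross-reaction to be large enough to carry many over it. Duplicate wells would simply agree, and the kit controls could pass because they don't test whether the calves' sera were absorbed.

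So I expect a substantial number of false positives and suspect results, possibly most of the group, although I can't give a reliable proportion from these facts. They would not indicate Johne's disease. I would dilute the sera 1:20 in the kit's own M. phlei absorption buffer and preincubate as directed, which should make most or all of the calves negative. Absorption may be incomplete at very high titres, so I would follow up any remaining reactors with faecal PCR or culture before labelling them infected, and give the buyer their BCG history.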